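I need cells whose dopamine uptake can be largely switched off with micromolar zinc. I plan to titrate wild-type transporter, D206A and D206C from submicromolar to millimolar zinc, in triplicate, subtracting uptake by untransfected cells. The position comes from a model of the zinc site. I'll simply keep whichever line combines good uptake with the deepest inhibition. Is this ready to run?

Background uptake could disguise a complete block, but your subtraction covers that.

You are putting a metal-binding side chain at a predicted contact, and such a replacement can have effects of its own. D206C may deepen inhibition while D206A does nothing, tempting people to accept a ligand that is probably false. Findings vary between labs, so check the depth in your own curves.

That mistake only matters to someone claiming a contact, though. You are choosing a cell line, and the best line is the same whether cysteine replaces a ligand, creates a contact or acts indirectly. Run it as written. If D206C wins, use it and describe it as more completely inhibited, which holds without making D206 a zinc ligand.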